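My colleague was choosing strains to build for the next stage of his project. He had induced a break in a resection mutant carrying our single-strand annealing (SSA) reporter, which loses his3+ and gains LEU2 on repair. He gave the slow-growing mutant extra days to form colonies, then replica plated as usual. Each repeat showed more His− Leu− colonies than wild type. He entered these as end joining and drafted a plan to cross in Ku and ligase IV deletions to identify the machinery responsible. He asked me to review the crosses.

The crosses should wait, because nothing yet shows that there is extra end joining to explain. A colony can contain correctly rebuilt LEU2 and still fail on a leucine-free replica. In a resection-impaired strain, that may be true of the entire double-negative class. Agreement between repeats cannot exclude a systematic scoring error, and extra growth time does not reliably prevent it.

I recommended the following work, with the first two items taking priority.

1. Change the spreadsheet heading to "unassigned" and return to the nonselective masters. Take at least 10–20 double negatives from each strain, plus the parent and a Leu+ clone.
2. Amplify and sequence across the reporter. A whole LEU2 gene with the intervening DNA missing establishes SSA, whatever the replica showed. An end-joining call needs an actual junction, so an empty PCR lane stays unresolved.
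3. Take f as the proportion of tested clones showing SSA, with its binomial interval. Recompute the SSA share as (His− Leu+ colonies + f × double negatives) / all colonies, allowing for uninduced background.
4. Sample a fresh induction over time. Track cutting by qPCR across the break against an uncut locus, and track product by qPCR across the rebuilt junction against that strain's 24-hour level. Compare both curves, since a mutant that cuts late will also make product late.
5. Restreak confirmed SSA clones without leucine and incubate them longer. Recovery would suggest a growth lag or reversible silencing, although neither is an established cause.
6. Write up survival, kinetics and junctions as three findings.

The choice of strains then follows. If the junctions show end joining, his counts stand and the crosses are sensible. If they show SSA, with late product and fewer survivors, he should investigate why SSA is slow or inefficient. He would need a larger sample to exclude a minor end-joining contribution. Experience with this error is too limited to predict his result, but a few days of sequencing could spare him weeks of strain construction.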